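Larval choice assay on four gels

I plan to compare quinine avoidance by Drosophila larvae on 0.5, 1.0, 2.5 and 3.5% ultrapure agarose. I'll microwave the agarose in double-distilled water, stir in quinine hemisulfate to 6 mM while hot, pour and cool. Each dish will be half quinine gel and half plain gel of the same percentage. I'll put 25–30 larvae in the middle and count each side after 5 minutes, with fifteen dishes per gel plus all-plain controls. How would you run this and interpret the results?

I start with what the quinine does on cooling. At 6 mM I have roughly 2.3 g/L, which dissolves easily when hot but is around twice its room-temperature solubility, so some could crystallise on standing. Could that leave bland patches in the stiffer gels? Even 3.5% agarose is almost all water, has little charge to bind quinine, and barely hinders so small a molecule. Crystals would also leave the surrounding water saturated at roughly 3 mM, which is still bitter. With thorough mixing, patches large enough to shelter larvae seem unlikely. Diffusion across the midline should blur only a few millimetres in an hour.

The agarose is also something the larvae crawl on, dig into and eat. They can burrow into 0.5% gel, whereas 3.5% keeps them on the surface, changing their speed and contact with quinine. Matching the halves removes a stiffness preference within each dish, but these effects remain between percentages. I regard them as part of the substrate effect being measured.

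I would run it as planned, replacing water lost in the microwave, stirring well, and using level, equally deep gels at the same short interval after pouring. I would give the all-plain controls the same seam, use rinsed larvae of one age, and record burrowers and midline larvae. Scoring quinine minus plain over the total, I expect negative values, with controls near zero. I would read differences between percentages as real effects of the substrate on five-minute avoidance, without claiming that bitter sensitivity itself has changed.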